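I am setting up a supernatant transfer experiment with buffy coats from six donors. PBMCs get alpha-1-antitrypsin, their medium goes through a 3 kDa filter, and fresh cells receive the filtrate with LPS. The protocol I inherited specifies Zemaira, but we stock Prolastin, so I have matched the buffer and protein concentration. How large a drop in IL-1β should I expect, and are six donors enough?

Measure your lot's free thiols before committing any donors. Run a fluorimetric assay after buffer exchange, alongside Zemaira, and calculate thiols per molecule as blank-corrected thiol molarity divided by protein molarity. A 4 mg/ml solution is about 77 µM.

I would predict essentially no drop with Prolastin. Suppression follows the availability of Cys232, the protein's only cysteine. Zemaira is purified with a reducing step that uncaps it, which matching buffers cannot accomplish. Thiol-rich material may remove roughly a quarter to a half of the IL-1β, but you cannot simply discount that figure for Prolastin. Nor can you rely on ATP-triggered assays, where oxidized protein is the active form.

Pilot both products within donors. Treat at 4 mg/ml for 30 minutes without serum, filter, and check filtrate thiols immediately. Give recipient cells 1 µg/ml LPS for six hours and measure secreted IL-1β. Include untreated-cell, oxidized-protein and cell-free protein filtrates, all of which should be inactive.

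The evidence is sparse, so small Prolastin effects remain possible. If yours is inactive, obtain thiol-rich material and calculate donor numbers from its pilot.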